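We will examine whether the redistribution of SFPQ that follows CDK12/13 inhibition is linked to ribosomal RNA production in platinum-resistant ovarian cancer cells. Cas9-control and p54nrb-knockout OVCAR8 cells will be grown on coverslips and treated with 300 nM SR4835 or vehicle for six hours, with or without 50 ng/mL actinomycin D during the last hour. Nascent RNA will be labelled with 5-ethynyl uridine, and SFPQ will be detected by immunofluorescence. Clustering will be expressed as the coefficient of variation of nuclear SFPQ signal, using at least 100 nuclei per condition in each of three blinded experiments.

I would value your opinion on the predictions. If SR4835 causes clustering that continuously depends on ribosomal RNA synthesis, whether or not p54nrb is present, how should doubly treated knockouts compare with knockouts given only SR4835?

Actinomycin D intercalates into GC-rich DNA and stalls elongating polymerases, and its selectivity depends on dose. Ribosomal genes are GC-rich and densely loaded with polymerase I, so they are inhibited at much lower concentrations than most polymerase II genes. Your 50 ng/mL is about 40 nM, within the range normally used to inhibit ribosomal RNA synthesis preferentially.

Could intercalation instead move SFPQ by disturbing chromatin or other transcription? That would require a substantial effect outside the nucleolus within one hour. Broad polymerase II inhibition generally calls for roughly ten to a hundred times your dose, and it tends to gather SFPQ around nucleoli, which would raise clustering and oppose the predicted change. Your design also includes actinomycin D alone to reveal any independent effect on SFPQ, while ethynyl uridine will show whether nucleolar labelling disappears as nucleoplasmic labelling persists. At this dose and duration, the drug is a reasonable test of your hypothesis.

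Doubly treated knockouts should therefore have a lower coefficient of variation than knockouts given only SR4835. Clusters will have had five hours to form, but if maintaining them requires continuing ribosomal RNA synthesis, they should disperse during the final hour. SFPQ should become more evenly distributed, with the value falling towards that of knockouts given actinomycin D alone. How completely it falls will depend on how quickly the clusters turn over.

Since the hypothesis makes p54nrb dispensable, SR4835 should raise clustering in both lines, and actinomycin D should reverse it in both. Their absolute values need not match, because losing a major SFPQ partner may shift the baseline. Compare treatments within each genotype, using the three experiments as your replicates. Reduced clustering alongside loss of nucleolar labelling in the knockouts would support a continuing requirement for ribosomal RNA synthesis that does not depend on p54nrb.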